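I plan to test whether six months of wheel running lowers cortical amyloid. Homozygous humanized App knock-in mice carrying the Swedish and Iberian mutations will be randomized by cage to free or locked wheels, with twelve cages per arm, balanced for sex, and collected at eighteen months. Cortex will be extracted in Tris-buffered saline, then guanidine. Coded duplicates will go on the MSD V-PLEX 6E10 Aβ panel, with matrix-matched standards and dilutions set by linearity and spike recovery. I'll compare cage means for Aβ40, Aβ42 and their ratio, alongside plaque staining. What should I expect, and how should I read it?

By eighteen months I expect established cortical plaques, with most Aβ in the guanidine fraction and Aβ42 far above Aβ40, because the Swedish mutation raises production and the Iberian mutation favors the longer peptide. Running may lower that burden modestly, though I would not be surprised by no detectable change.

Could the kit see my mice's peptide differently from its calibrators? The 6E10 antibody binds near the N-terminus of human Aβ, and that sequence is humanized here. The Swedish substitutions lie just before the peptide and the Iberian substitution lies beyond residue 42, so the Aβ40 and Aβ42 I extract have the ordinary human sequence. The end-specific capture antibodies should also keep full-length APP from contributing much.

Guanidine could suppress binding, and abundant Aβ42 could exceed the curve, but matrix-matched standards, linearity and spike recovery already address both. Aβ40 may sit near the lower limit, which would make the ratio noisier than Aβ42 alone. As for the animals, locked wheels give the controls the same cage furniture, and randomizing and analyzing by cage avoids counting cagemates as independent. Uneven running could dilute the effect, but my estimate would still fairly describe wheel access.

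I'll go ahead as planned. Lower guanidine-fraction Aβ42 together with lower plaque area will mean reduced accumulation, without telling me whether production or clearance changed. A shift confined to the saline fraction or the ratio won't establish less deposition, and if the arms look alike, the confidence interval will show how large a benefit I can exclude for running begun at twelve months.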